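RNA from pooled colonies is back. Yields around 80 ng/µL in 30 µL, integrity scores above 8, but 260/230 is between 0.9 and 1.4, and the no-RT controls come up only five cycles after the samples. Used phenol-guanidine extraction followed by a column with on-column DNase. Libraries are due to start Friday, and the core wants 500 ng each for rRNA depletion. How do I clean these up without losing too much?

Do an in-solution DNase digest followed by one column cleanup, which tackles both the DNA (roughly 3% of your qPCR signal) and the likely guanidine carryover. You have 2.4 µg each, so even 60% recovery is ample.

Digest in 50 µL with 2 units of TURBO DNase and its buffer for 30 minutes at 37°C. Skip heat inactivation and go straight into an RNA Clean & Concentrator-5 or similar. Add an extra wash, spin dry for two minutes, and elute in 15 to 20 µL.

Try one sample first, quantifying by Qubit and rechecking integrity. Aim for a no-RT gap of at least ten cycles, and redigest if it falls short. A 260/230 still slightly below 1.8 is rarely a reason to delay libraries.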